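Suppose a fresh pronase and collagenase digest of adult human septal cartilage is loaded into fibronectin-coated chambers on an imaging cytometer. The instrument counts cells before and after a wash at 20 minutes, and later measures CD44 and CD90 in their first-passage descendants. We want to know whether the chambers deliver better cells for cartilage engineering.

Begin with what the camera counts. Let p be the progenitor share, a their probability of attaching, and b that probability for other cells. The retained fraction is

f = pa + (1 − p)b.

Treating retained cells as progenitors assumes that b is almost zero. Yet for this digest, f is about 0.5. If p were 0.02, progenitors could make up at most p/f, or 4%, of the catch. Fibronectin binding by ordinary chondrocytes is the likely source of the excess, though nonspecific sticking may add to it.

Now consider staining. First-passage positivity combines the starting level, any effect of the chamber, and the effect of culture. Culture alone leaves most cells positive for CD44 and CD90. To isolate the chamber's contribution to any outcome Y, we need the within-donor difference

D = Y(attached) − Y(unsorted).

The procedure follows from these two expressions.

1. Measure f after 20 minutes in both fibronectin and BSA chambers. A high value on fibronectin alone indicates widespread binding, whereas similar values suggest nonspecific retention.

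2. If f is high, try sizing cultures for 0.55, allowing 0.35–0.70, then recalibrate. Otherwise, use the measured value.

3. Grow attached, unattached and unsorted cells from each donor, staining the fresh digest and first passage. Shared shifts point to culture. Shifts unique to attached cells may reflect selection or fibronectin exposure.

4. Above all, measure growth, matrix, collagen I and II, and bone, fat and cartilage differentiation in all three, and calculate D. Expect no detectable advantage in short-term growth or in glycosaminoglycan after three weeks in unsupplemented alginate, which makes unsorted cells the starting choice.

Is that choice guaranteed to be best? No. Labs reach different results, and the answer is unknown for clones, prolonged expansion and growth-factor media. Measure D under your conditions, and use unsorted cells unless it consistently favours the chambers.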